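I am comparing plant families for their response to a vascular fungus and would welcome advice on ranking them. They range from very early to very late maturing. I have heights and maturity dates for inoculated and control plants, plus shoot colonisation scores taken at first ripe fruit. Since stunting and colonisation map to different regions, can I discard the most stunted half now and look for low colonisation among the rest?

Your families range from early to late, and that can connect the two traits despite their separate loci. If slow families are both more stunted and less colonised, your first cut would remove some of the best at restricting the fungus.

Before discarding anything, take days to maturity from the controls (D), divide mean inoculated height by mean control height (H), and pair these with colonisation (C). Calculate r(H,D) × r(C,D), the correlation expected through development alone. Two moderately negative values give roughly +0.3, meaning that healthier-looking families tend to hold more fungus. The direction is not established across species, so use your own estimates.

Next, subtract that product from the observed r(H,C) and divide by √[(1 − r(H,D)²)(1 − r(C,D)²)]. Bootstrap families for an interval. A result near zero suggests that timing could account for the association, without proving it does.

Rank the full population on each trait separately, compare both sets of loci with maturity loci, and repeat in another season with common reference lines.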